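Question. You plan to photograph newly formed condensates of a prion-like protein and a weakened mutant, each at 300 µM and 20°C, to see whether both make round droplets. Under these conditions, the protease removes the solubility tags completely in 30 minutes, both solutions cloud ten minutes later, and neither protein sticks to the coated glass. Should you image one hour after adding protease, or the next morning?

Model answer. Leftover tag is the obvious worry, but digestion finishes well before either session.

A subtler concern is that an impaired sample shares an early deadline with a healthy one, so lateness could pass for inability. Drug-treated Toxoplasma parasites, for instance, can be counted as dead merely because they grow too slowly to clear visible patches of host cells on schedule. Weak prion-like constructs can likewise stay clear for 10–12 hours after cleavage, probably through slow nucleation, and then need a sealed overnight incubation.

That error requires a sample that has yet to respond when it is scored. Here both are cloudy by 40 minutes, and no lower concentrations are being tested. Image both at one hour, and record whether the condensates are round.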